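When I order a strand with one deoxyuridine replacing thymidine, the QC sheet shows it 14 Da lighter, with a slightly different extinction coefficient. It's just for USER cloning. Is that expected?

Yes, both are expected. Deoxyuridine has a hydrogen where thymidine has a methyl group, which makes the strand 14 Da lighter per substitution. The two bases also absorb slightly differently at 260 nm, so the calculated extinction coefficient changes a little. Use the amount on the sheet to resuspend as usual, typically to 100 µM, and treat the U as a T when estimating the annealing temperature.

For the cloning itself, a few things are useful to know:

- Use a polymerase that tolerates uracil, such as Q5U, Phusion U or PfuTurbo Cx. Standard Q5, Phusion and Pfu stall at it and give little or no product.

- If you amplify from a plasmid, treat the product with DpnI to reduce background colonies from the template.

- Transform chemically competent cells, because the unligated assembly is held together only by its overhangs and tends to perform poorly in electroporation.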